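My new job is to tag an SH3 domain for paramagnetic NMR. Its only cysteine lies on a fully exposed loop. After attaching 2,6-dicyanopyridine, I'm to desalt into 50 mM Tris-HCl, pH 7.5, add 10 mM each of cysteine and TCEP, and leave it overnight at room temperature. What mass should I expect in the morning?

Burial of the attachment site is the obvious worry, but a fully exposed loop disposes of that.

Less obviously, a clean-up step is setting the conditions for the next reaction. Desalting removes background ions, and those can affect how readily charged molecules meet. Rates remembered from related chemistry may then be far too optimistic.

My incoming reagent has a carboxylate, and its addition to this tag is known to be helped by salt, though screening is only a proposed explanation. So I expect mostly +127 Da, the dicyanopyridine alone. Even with 300 mM NaCl, 10 mM cysteine would probably reach only +231 Da overnight. The salt effect may differ in size on my domain, but I could easily end up blaming a good labelling site.

To convert both nitriles I need salt and far more cysteine. I'll desalt into Tris containing 300 mM NaCl, maintain that salt level, and give 50 µM protein 30 minutes at 25 °C with 0.5 M cysteine and 10 mM TCEP, adjusted to pH 7.5. Then I should see +335 Da.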